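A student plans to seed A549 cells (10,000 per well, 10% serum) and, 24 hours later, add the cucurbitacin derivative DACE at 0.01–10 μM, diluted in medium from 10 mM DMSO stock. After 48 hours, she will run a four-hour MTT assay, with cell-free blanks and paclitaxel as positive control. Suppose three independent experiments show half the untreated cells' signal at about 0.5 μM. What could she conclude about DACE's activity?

Her comparison is with untreated cells, so I wonder first whether DMSO contributes to the effect. Diluting a 10 mM stock to 0.5 μM leaves 0.005% DMSO, and even the top dose contains only 0.1%. A549 growth generally starts to suffer at roughly 0.5 to 1%, at least a hundred times the level at her midpoint. A 0.1% vehicle control is easy to include, but solvent can't plausibly explain this result.

Next I consider what the signal represents. MTT reduction reflects both cell number and metabolism per cell. Untreated A549 cells double roughly twice in 48 hours, so losing one doubling would halve the signal without any cells dying. That limits what she can say about mechanism, while leaving the potency measurement intact.

I'd conclude that, with paclitaxel and the blanks behaving as expected, DACE inhibits A549 growth or viability with an IC50 of about 0.5 μM by MTT after 48 hours in 10% serum. That value sits well inside her tested range and represents real submicromolar activity. Distinguishing arrest from killing would take cell-cycle and cell-death measurements, and claiming cancer selectivity would take a comparison with non-tumour cells.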